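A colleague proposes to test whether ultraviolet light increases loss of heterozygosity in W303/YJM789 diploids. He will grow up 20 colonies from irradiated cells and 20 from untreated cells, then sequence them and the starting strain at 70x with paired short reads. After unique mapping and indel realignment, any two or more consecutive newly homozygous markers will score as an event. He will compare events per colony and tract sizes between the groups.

The design is sound, but I would raise the scoring minimum to ten SNPs. In the related S288c/YJM789 hybrid, sequencing of this quality yields short tracts, particularly of two or three SNPs, whose calls sometimes differ from those of the line's spores. From ten upward, tracts are dependable. The W303 cross may well behave similarly, in which case doubtful events could distort the fold increase and both size distributions.

He should run the comparison at two and at ten SNPs. If the UV effect changes, he should pick about ten short tracts and a few long ones across both groups and sequence complete tetrads, looking for 4:0 segregation. That will also begin to show how well ten suits his cross and software. Short tracts that pass can be counted, although a lower minimum overall would need broader validation.

Real UV-induced conversions covering few markers will be excluded, so the minimum belongs beside the results. I recommend proceeding with ten SNPs in both groups and reporting untested shorter runs as candidates.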